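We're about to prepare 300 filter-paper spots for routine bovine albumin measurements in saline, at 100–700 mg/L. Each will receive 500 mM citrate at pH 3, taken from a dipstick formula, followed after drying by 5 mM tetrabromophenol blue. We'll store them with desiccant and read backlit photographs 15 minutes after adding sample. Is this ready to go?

Not quite, because you're committing a whole batch to conditions developed for another device and another kind of sample. A formula can still give colour after such a change while losing much of its sensitivity, so nothing looks broken.

Your acidic, heavily buffered spots are likely to give a shallow calibration, leaving the low samples hard to distinguish.

For this dye on filter paper, pH 4 can raise the slope two- to threefold over pH 3, even if the blank is less yellow. The explanation remains uncertain. Too much citrate also flattens the response, so start at 100–250 mM and keep the separate drying. First make a small set at pH 3, 4 and 5, and compare triplicate curves that day for slope, linearity and detection limit. Try weaker citrate at the best pH, rechecking pH after a big reduction, and then make the 300.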